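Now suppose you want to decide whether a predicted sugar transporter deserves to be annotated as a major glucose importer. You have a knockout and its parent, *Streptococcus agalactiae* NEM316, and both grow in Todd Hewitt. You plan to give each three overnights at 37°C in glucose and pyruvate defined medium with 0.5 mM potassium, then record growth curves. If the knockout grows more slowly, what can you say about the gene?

Those three overnights are what should catch your eye. In that medium, they are enough for the parent itself to become enriched for mutations in *fabT*, which encodes the repressor of fatty acid synthesis. Your annotation assumes that the two cultures differ at one gene, and by assay day they might differ at two. We don't know what these mutations do to growth rate, so you cannot simply subtract their effect.

So what do you do? Take both strains through defined medium and Todd Hewitt in triplicate. Sequence *fabT* from the stocks and after passages one and three, using the whole population, because a colony shows you just one lineage. Clean traces let you keep your plan. Mutants in a stock or in broth send you back to a verified colony.

And if they appear only in defined medium? Your first move is to try growing both strains in Todd Hewitt to OD600 0.4, washing twice and starting the assay at 0.05. Fit the log-linear region and report lag separately. Then sequence the endpoints, and build your case for the transporter on cultures that retain wild-type *fabT*.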